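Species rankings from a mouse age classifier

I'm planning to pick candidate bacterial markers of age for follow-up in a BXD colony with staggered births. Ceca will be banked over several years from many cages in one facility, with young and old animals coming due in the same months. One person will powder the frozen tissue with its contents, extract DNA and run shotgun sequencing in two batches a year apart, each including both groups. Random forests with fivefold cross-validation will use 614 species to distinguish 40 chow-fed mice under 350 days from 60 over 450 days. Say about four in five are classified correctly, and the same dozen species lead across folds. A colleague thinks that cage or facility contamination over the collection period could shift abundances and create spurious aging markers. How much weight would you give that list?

A cecal bacterium experiences its host's diet, mucus and immunity until dissection, then a short wait, freezing and powdering. Given prompt freezing and no thaw, it has little chance to multiply, and its DNA remains countable even if it dies. Storage or extraction could favour some species, but both ages share collection months, operator and sequencing batches.

An organism entering the facility likewise meets young and old mice in the same months. To create false markers, its arrival would have to track age, which staggered births and overlapping collection largely prevent. Reagent contaminants would also be swamped by the dense cecal community.

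Within a cage, the bacterium passes readily between mice through coprophagy, and cagemates usually share an age. A forest could therefore recognise cages, flattering its accuracy. However, a few large cages would have to dominate to supply a dozen consistent leaders, which is unlikely with 100 mice from many cages. Holding out whole cages checks this cheaply.

The list deserves substantial weight as a shortlist for follow-up. Roughly 80% accuracy, against 60% from always guessing old, suggests a real, moderate age association, and contamination is an unlikely explanation. The dozen are candidate markers in this colony, although their exact order means little and they need not cause aging.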